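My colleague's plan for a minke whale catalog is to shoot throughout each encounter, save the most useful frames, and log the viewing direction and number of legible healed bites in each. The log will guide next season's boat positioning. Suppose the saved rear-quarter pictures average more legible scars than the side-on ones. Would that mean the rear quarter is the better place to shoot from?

Compare the same scars in both views before anyone selects frames. Pair shots from one surfacing at similar range and focus, shuffle them, and have two examiners unaware of the hypothesis rate readability. The logged average cannot answer the question, since quartering shots might simply be nearer, brighter or show more skin. Depressed scars can stand out obliquely in Rice's whales, but minkes need their own check. Seek quartering views if they score higher, just retain them if they tie, and otherwise favor side-on views, filling gaps with the rest.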